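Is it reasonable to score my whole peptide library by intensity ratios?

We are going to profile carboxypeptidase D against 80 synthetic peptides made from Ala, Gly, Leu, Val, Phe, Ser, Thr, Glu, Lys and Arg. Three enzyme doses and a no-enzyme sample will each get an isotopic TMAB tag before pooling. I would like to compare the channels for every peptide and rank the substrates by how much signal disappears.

Your comparison is appropriate for all 80 peptides. The time to hold some back from TMAB quantification is when they contain Cys, Tyr or His, as many in a tryptic protein digest do. Such peptides show channel differences unrelated to the amount of enzyme, which can be mistaken for cleavage. None of those residues is among your ten building blocks, so there is nothing to remove.

Work out 1 − (intensity with enzyme / intensity without enzyme) for each library member. As working categories at the largest dose, a loss of at least 60% marks a good substrate, and a loss of at least 20% but less than 60% marks a weak one. Expect a little scatter, and expect many substrates to respond only to that largest dose. Peaks that grow should be examined separately as products.

Rotate the tags between replicates as a routine control, and limit your specificity claims to the residues you included. Then rank the entire library as you proposed.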